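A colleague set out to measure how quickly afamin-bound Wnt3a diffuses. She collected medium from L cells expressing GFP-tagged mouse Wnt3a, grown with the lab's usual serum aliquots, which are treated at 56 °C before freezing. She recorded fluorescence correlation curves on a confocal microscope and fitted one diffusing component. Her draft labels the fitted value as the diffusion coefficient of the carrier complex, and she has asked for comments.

The label assumes that serum puts nearly all Wnt3a on afamin. Even unheated serum leaves about half the signal in high-molecular-weight assemblies, and treatment at 56 °C further reduces the carrier complex. Her sample is therefore probably dominated by assemblies. Correlation measurements also weight particles by the square of their brightness, so particles with several GFPs will pull the fit strongly toward slow diffusion.

The most useful revision is to remake the medium. She should split one serum lot, leave part unheated, and heat the rest, supplementing half of the heated portion with purified afamin before culture. She should measure all three media without detergent or concentration, include nonexpressing controls, and allow for fast and slow components. The faster contribution should fall with heating and return with afamin. Afamin immunodepletion would test its identity, which diffusion alone cannot establish.

She should not dismiss the slow component as denatured debris. Such assemblies appear to retain activity, and she can check that they dissociate by co-culturing with cells secreting the Frizzled8 cysteine-rich domain.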